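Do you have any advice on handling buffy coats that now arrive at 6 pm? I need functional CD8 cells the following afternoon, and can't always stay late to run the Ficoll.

I'd hold the buffy coat overnight and run the Ficoll first thing. CD8 cells generally work well if processed within about 24 hours of donation, so ask when the blood was drawn. Keep the bag sealed at 18 to 22 °C, gently rocking if possible. Avoid the fridge, which worsens clumping and separation.

In the morning, dilute two- to threefold in PBS with 2 mM EDTA, layer over room-temperature Ficoll and spin at 400 g for 30 minutes with the brake off. Wash twice, once at 200 g for 10 minutes to remove platelets, then isolate CD8 cells by negative selection. An 8 am start should give you cells by 11, leaving a few hours' rest in complete medium at 37 °C.

The main catch is that aged granulocytes contaminate the interface and suppress T cells, so purify promptly with a kit that removes them. RosetteSep CD8 enrichment with SepMate tubes is a quicker alternative, taking about an hour.

If the blood is already a day old on arrival, use that quick method the same evening and rest the cells overnight at about 2 million per ml. For fixed assay dates, frozen PBMC thawed the day before are easier still. Before switching routinely, split one buffy coat between evening and morning processing and compare them in your own assay.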